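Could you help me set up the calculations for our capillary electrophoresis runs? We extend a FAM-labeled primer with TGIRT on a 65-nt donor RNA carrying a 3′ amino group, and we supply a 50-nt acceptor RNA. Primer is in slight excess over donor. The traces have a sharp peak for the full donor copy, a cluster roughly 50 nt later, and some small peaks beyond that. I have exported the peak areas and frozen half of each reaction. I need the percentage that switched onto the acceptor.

Thaw those samples, because you need to identify the molecules under the later peaks. A capillary sorts by size just as a gel does. Despite the amino group, TGIRT can jump onto the end or interior of another donor, and your spare primer may initiate at template ends. Even the cluster at the predicted position could partly lack acceptor.

1. Separate the saved material on a preparative denaturing gel, and cut slices matching each later peak group.
2. Sequence each slice using amplification that is independent of acceptor sequence.
3. Among all reads from a slice, find the fraction with a properly primed, full donor copy (c) and the fraction with that copy continuing into acceptor (a). Count molecules once, and state whether acceptor following a second donor qualifies.
4. Using group areas I, calculate 100 × Σ(I × a) / [U + Σ(I × c)]. U is the full donor peak plus its non-templated shoulder.
5. Compare the inferred donor-derived signal with a no-acceptor trace, expecting only rough agreement because the templates compete.

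This weighting has not been validated, and amplification can skew it. Until you have reads, report the longer-product fraction as an upper bound.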